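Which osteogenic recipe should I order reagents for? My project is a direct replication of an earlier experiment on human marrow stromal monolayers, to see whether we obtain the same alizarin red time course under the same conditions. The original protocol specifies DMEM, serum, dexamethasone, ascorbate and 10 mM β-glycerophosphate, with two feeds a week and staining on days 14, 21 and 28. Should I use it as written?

Keep the 10 mM β-glycerophosphate and follow the original feeding schedule exactly. Your aim is to repeat a result under the same conditions, and the phosphate source and dose are among those conditions.

The supplement becomes a concern when you need steady phosphate exposure or want to read staining as evidence of bone-like mineral. Free phosphate dips at every feed and recovers at a donor-dependent rate, and 10 mM gives a calcium-to-phosphate ratio below bone's. For such work you would try 3 mM sodium phosphate and check medium phosphate and the ratio yourself, as labs' experiences are mixed.

Your question depends on neither of those things. Any swings belong to the protocol you are reproducing, and a lower dose would be expected to give less mineral, making a mismatch hard to interpret.

Match the seeding density, passage range, serum percentage, fixation and staining procedure, and record your donors and serum batch. Stain on days 14, 21 and 28, and quantify as the original did. Order the β-glycerophosphate and run the protocol as written.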